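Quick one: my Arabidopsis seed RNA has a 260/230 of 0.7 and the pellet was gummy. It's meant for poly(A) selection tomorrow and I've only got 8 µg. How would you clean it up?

I'd do a lithium chloride precipitation today. The gummy pellet suggests seed polysaccharide, possibly with guanidine contributing to the low ratio, and LiCl leaves most of both in solution.

Bring the RNA to about 40 µl with RNase-free water, warm it at 55°C for five minutes, and spin at full speed for five minutes. Move the liquid to a low-bind tube, leaving any gel behind. Add half a volume of 7.5 M LiCl for 2.5 M final, and leave it at −20°C for at least an hour, or overnight. Keep the volume small, as dilute RNA precipitates poorly.

Spin at full speed for 30 minutes at 4°C, wash twice with cold 75% ethanol, dry briefly and dissolve in 20 µl. The pellet may be nearly invisible, so mark its side of the tube and save the supernatant until you've measured recovery.

Expect to lose perhaps a quarter to a half, which leaves plenty for most poly(A) library kits. Use a Qubit, since contaminants may have inflated that 8 µg, and check integrity.

If you have no LiCl, use a silica cleanup column with an extra wash, spinning out the gel first so it doesn't clog. Once the RNA is intact and pipettes normally, go ahead even with a 260/230 around 1.5, because the oligo-dT beads clean it further.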